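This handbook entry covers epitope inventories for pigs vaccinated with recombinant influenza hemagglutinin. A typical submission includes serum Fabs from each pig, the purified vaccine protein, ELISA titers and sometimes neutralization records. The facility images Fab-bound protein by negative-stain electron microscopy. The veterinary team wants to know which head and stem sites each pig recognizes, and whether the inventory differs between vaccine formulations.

Map every pig on at least two proteins, because the vaccine protein alone may leave responses unseen. This practice rests on limited HIV Env evidence, so verify its value for hemagglutinin with step 6.

1. Select the vaccine trimer and a related, stable, native-like trimer the pigs never received. Favor one that conserves the sites of interest, since losing strain-specific binders may expose weaker responses there. Roughly 85% amino acid similarity is a starting point from Env, with no known optimum.
2. Confirm serum binding by ELISA. A second probe adds little without cross-reactivity.
3. Divide each pig's Fabs and make a separate complex with each trimer. Start with 15 µg trimer and 0.5–1 mg Fab overnight, followed by size exclusion. Use the same probes and conditions, with similar particle counts, so that groups have equal chances of detection.
4. Record epitopes and trimer disassembly by pig and probe, then take the union as each pig's minimum repertoire. This is the essential step, because the second probe may add conserved sites while missing strain-specific ones. Disassembly matters because it may hide bound antibodies.
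5. Compare formulations on each probe and on the union. A difference that vanishes with the second probe may reflect dominance or detectability.
6. Repeat the vaccine-protein complex to help separate a probe effect from sampling variation. If the latest probe added sites, consider another, since the inventory may still be incomplete.
7. Where records show neutralization of another strain, map that serum on the corresponding trimer too. Binding alone does not explain neutralization, so treat assignments as provisional until tested against an established panel of nonreplicating mutant pseudoviruses.
8. Check important negatives by competition or epitope-mutant binding assays, and label them "not detected with these probes," because even combined maps can miss antibodies.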